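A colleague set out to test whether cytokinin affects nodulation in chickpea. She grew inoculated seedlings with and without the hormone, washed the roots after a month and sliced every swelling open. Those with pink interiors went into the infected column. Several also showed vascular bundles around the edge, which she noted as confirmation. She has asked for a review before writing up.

Neither observation establishes infection. Cytokinin alone can induce chickpea pseudonodules that have both features when mature, so her treated counts may be inflated enough to conceal inhibition.

She should cut central sections, including from the pink swellings, and apply 0.05% toluidine blue at pH 4.4. Large central cells with dark purple contents mean infection. Only smaller cells with unstained interiors across several sections mean none, however dark the walls. Pink pseudonodules are thinly documented, so she should also grow uninoculated, hormone-treated plants and compare their colour and staining with her inoculated controls.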